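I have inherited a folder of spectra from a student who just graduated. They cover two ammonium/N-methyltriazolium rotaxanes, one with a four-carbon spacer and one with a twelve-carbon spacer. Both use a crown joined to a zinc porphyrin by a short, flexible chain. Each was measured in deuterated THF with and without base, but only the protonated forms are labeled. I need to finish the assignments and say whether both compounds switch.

I should look for each missing N–CH₃ singlet about 0.6 ppm downfield of its protonated position. Searching upfield, as I would with a bare crown, could lead me to label the wrong peak.

My reasoning is that each dication probably curls up, letting the porphyrin shield the unoccupied triazolium. Removing the proton brings the crown onto that site and opens the structure. The methyl can then lose more shielding from the porphyrin than it receives from the crown. Neither spacer earns an exemption, since twelve carbons can loop back and even a short linker can turn.

I will decide whether each compound switches from other protons. The triazolium C–H should gain around 1.5 ppm, the CH₂ next to it should gain 0.7, and those bordering the ammonium should lose 1.2. If they do, a downfield methyl is consistent with success.

In the write-up I will call folding likely, since direct evidence is limited. I will also request a porphyrin-free control to see whether the reversal disappears.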